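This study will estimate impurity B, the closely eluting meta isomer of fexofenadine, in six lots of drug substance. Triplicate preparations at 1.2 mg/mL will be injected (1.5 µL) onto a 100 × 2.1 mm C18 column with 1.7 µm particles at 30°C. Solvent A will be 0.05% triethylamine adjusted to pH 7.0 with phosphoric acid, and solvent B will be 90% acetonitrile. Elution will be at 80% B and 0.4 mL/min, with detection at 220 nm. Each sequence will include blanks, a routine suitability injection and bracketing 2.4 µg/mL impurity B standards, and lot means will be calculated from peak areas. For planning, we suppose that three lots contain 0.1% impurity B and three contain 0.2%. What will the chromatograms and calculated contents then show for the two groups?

Your solvent B does more than elute the sample: at 80%, it gives 72% acetonitrile, which largely removes the retention needed to separate these isomers. At pH 7, both are zwitterions and will spend little time on C18. The column's dead time is roughly half a minute, and I would expect both near it. Even with 1.7 µm particles, you need substantial retention to resolve a close neighbour beside a 500- to 1,000-fold excess of parent.

The triethylamine also masks silanols, reducing any residual ionic retention, and adds some background at 220 nm. Its phosphate salt is only a few millimolar, so precipitation is unlikely. The phosphoric acid is buffered, and neither 30°C nor brief contact with steel and glass should alter the isomers.

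Both groups will therefore show essentially one large, early peak, with impurity B buried inside it. Calculated contents will be "not detected" or meaningless shoulder integrations, and will not recover 0.1% versus 0.2%. Blanks and impurity-only standards can still look fine, as can suitability unless it tests this pair. Scout roughly 25–35% B or a shallow gradient, and require resolution and recovery of 1.2 µg/mL impurity B spiked into 1.2 mg/mL fexofenadine before running the lots.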